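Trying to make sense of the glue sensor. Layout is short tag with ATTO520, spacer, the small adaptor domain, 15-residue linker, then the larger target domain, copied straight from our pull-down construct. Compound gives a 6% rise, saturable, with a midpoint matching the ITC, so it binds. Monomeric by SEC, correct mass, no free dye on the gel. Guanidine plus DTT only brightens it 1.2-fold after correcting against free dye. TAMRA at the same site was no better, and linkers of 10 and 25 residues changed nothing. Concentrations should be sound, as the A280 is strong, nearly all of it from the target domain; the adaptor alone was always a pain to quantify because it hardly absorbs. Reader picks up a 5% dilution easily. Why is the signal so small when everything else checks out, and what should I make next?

Most likely my dye is barely quenched to begin with, so binding has little to release. This kind of sensor relies on dye contact with tryptophan, and the 1.2-fold brightening on denaturation puts the ceiling at about 20%. The adaptor hardly absorbs at 280 nm, so it probably has no tryptophan, and I've put the dye beside it, a whole domain away from the likely quenchers. That would also explain why changing the dye and linker did nothing.

I'll confirm that from the sequence, then reverse the order: labelled tag, spacer, target domain, 15-residue linker, adaptor. Ideally, the dye will rest on an exposed tryptophan near the glue interface and be displaced when the adaptor docks. I'll check the structure for reach and try three spacers of roughly 2, 5 and 10 residues. If the N-terminus is too far away, I'll label a site on the rim of that interface instead.

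For each, I'll measure the guanidine ratio and the response to saturating compound against matched DMSO, with the current sensor alongside. I want at least twofold brightening in guanidine. Strong quenching with little response would mean the dye touches a tryptophan that binding doesn't affect, so it needs moving.

If the target has no suitably exposed tryptophan, I'll engineer one beside the interface, sparing the binding contacts and rechecking the midpoint. Failing that, I'll use a FRET pair across the domains.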